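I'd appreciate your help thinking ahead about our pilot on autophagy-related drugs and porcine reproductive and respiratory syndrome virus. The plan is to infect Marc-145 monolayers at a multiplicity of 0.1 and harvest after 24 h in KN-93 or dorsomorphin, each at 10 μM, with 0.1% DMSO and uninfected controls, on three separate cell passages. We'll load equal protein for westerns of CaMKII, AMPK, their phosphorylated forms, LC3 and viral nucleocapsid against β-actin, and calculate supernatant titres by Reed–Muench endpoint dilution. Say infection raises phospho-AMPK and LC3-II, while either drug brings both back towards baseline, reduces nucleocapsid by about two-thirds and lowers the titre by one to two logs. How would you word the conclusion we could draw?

If this result misled you despite good controls, the first place I would look is cell loss, since equal protein loading hides a thinner monolayer and titres aren't corrected for cell number. But loss of hosts alone would need to remove roughly 90 to 99% of the cells to cost one to two logs, which would be obvious under the microscope and in your protein yields. Nucleocapsid also falls relative to actin, so the remaining cells contain less viral protein. Milder stress could contribute over successive rounds of infection, but killing is an unlikely explanation if the monolayers stay intact. A parallel viability reading would document that.

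Drug carried into the titration is another step your controls wouldn't see. However, a thousandfold dilution leaves only 10 nM, and your endpoints will probably lie at or beyond that, so this should be negligible.

The more realistic limit is attribution. At 10 μM, dorsomorphin inhibits several kinases besides AMPK, and KN-93 also affects calmodulin and ion channels. Anything that reduces infection could also reduce infection-induced phospho-AMPK and LC3-II. This leaves the antiviral effect standing, but means the order of events remains an interpretation.

With intact monolayers, I would write: "In Marc-145 cells, PRRSV infection increased AMPK phosphorylation and LC3-II. KN-93 or dorsomorphin at 10 μM attenuated both increases, reduced nucleocapsid protein by about two-thirds and lowered infectious yield by one to two logs at 24 hours. These findings are consistent with a contribution of CaMKII- and AMPK-associated signalling to LC3-II accumulation and efficient viral replication." That is a sound pilot conclusion. Report the phospho-CaMKII result alongside it, and reserve claims that the kinases are required, or that autophagic flux increases, for follow-up with knockdowns and a flux assay.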